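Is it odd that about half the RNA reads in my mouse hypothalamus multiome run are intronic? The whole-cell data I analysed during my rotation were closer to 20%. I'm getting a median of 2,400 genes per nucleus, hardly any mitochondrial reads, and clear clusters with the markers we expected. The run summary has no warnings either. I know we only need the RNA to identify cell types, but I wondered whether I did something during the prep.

No, about half intronic is normal for multiome RNA, and nothing you describe suggests a problem with the prep. The assay uses isolated nuclei, which are rich in transcripts that haven't finished splicing. The whole cells from your rotation also contained cytoplasm, where most mature mRNA sits, so 20% was just as reasonable for them. Brain nuclei often give 50% or more, partly because neurons express many very long genes whose introns contain A-rich stretches that the oligo(dT) primer can bind.

Your other results support that reading:

- A median of 2,400 genes per nucleus is healthy for multiome and plenty for identifying the main hypothalamic cell types and many neuronal populations.
- Having hardly any mitochondrial reads suggests that you removed the cytoplasm well.
- Clear clusters with the expected markers show that the RNA already does the job you need it for.

Keep the intronic reads in your counts, since they carry real information about which genes each nucleus is transcribing. Cell Ranger ARC includes them by default, so if you used the standard settings there is nothing to rerun. If you ever reprocess with another tool, check that it counts across the whole gene, as the GeneFull option does in STARsolo. Counting only exons would discard much of your signal.

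As you annotate, expect a few other differences from your rotation data. Nuclear transcripts such as Malat1 and Meg3 will be prominent, long genes will be better represented, and some short transcripts will look weaker. Neurons will also usually have more detected genes than glia, so avoid setting a high minimum gene count based on the overall median. If you use a reference, one that includes nuclei, such as HypoMap, is a convenient match.

You can keep the same prep for your next run and carry on with labelling the clusters.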